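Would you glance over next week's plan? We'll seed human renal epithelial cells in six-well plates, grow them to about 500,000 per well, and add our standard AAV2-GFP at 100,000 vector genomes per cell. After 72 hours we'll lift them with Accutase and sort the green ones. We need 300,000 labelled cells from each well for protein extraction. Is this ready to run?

Your target assumes that an all-purpose vehicle will reach most of one particular kind of cell. Being standard means that a tool works tolerably in many places, and it can still be far from the best in yours. When it is, careful handling downstream won't recover the yield.

You need about 60% of the starting number, and AAV2 at that dose labels nearer 10% of these cells. Expect something like 50,000 per well before growth and sorting losses. It would then be tempting to add more vector or wait longer, when the capsid is the first thing to change.

Switch your starting choice to AAV6, which can label over 90% of renal epithelial cells at the same dose and time, perhaps because it uses different receptors. That figure has little replication behind it, so first run a small plate with AAV6, AAV2 and no vector, keeping the cassette identical. Count a spare well to set the dose. For the full wells, 500,000 cells need 5 × 10^10 genomes, or 50 µL of a stock at 10^12 per mL. Book the sort once flow at 72 hours confirms that AAV6 gives enough live, positive cells to cover your losses.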